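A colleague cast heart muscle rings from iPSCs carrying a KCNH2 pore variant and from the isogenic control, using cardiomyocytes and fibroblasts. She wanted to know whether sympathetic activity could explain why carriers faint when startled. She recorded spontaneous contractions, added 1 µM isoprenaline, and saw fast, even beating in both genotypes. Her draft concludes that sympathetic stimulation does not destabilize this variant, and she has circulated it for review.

The draft's conclusion goes beyond the experiment, because these rings have no nerves. KCNH2 variants can make sympathetic neurons themselves hyperactive. Isoprenaline bypasses their firing, local release and co-transmitters, and can steady mutant tissue that neuronal activation would make irregular.

She should place a day-40 sympathetic organoid carrying the variant between the arms of each four-week mutant ring, then allow six weeks for fusion in equal parts neural and cardiac media. She also needs all-control tissues, plus control muscle with mutant neurons to isolate the neuronal contribution.

At the calcium concentration giving half-maximal contraction, she should record a baseline, add 100 nM atropine to block muscarinic effects of cholinergic neurons, and apply 30 µM nicotine. The response can fade, so she should compare the standard deviation of interbeat intervals in the first 30 seconds with baseline and across genotypes, checking traces for extra beats. Irregularity that survives 1 µM propranolol may still be neuronal.

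Until then, she can report the muscle's adrenergic response, but must leave sympathetic triggering open.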